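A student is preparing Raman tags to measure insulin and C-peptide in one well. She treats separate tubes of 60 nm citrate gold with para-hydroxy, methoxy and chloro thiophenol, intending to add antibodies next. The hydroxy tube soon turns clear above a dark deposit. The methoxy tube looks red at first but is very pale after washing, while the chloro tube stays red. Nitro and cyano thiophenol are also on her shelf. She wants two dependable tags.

**1. How do these three outcomes come about?**

Citrate gives gold a negative charge that holds the particles apart. A thiol displaces citrate, and how much charge remains tracks the electron-withdrawing power of its substituent, expressed as the Hammett constant σp. Chloro (0.23) leaves enough. Methoxy (−0.27) leaves so little that most of the gold can be lost on spinning, and hydroxy (−0.37) precipitates it outright. Being polar does not protect against this. Withdrawing groups may help by lowering the thiol's pKa so that more binds as thiolate, but that explanation is unproven.

**2. Which two reporters should she use?**

She should order the compounds by σp and only then look for distinct bands, because a spectrum does not show whether the gold will stay dispersed. Nitro (0.78) and cyano (0.66) lead, and their bands at 1336 and 2225 cm⁻¹ are far apart. Chloro is usable but has less margin. Failure begins near −0.2, a rough figure that may vary with dose, pH and particle size.

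**3. How should she make and verify the tags?**

For each fresh batch, she brings 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5. She adds 2 µL of 2 mM reporter in acetonitrile, along with dithiobis(succinimidyl propionate) if the antibody is to bind covalently. She vortexes, rotates for five minutes at room temperature, spins for ten minutes at about 5,500 rpm as her rotor requires, and resuspends in 1 mL of 2 mM borate.

She then compares each tag with uncoated gold handled identically. She wants a red suspension, matching absorbance near 539 nm and a zeta potential near the uncoated −50 mV. Violet colour or black sediment signals failure. Sizing can overlook settled clumps and drying for electron microscopy produces clumps, so neither replaces this comparison.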